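# Permeabilize fully before interpreting partial MTSEA inhibition

In cultured cells expressing a serotonin transporter with a cytoplasm-facing cysteine, too little detergent makes complete inhibition look partial. Even 5 mM MTSEA removes only about half of binding at 10–15 μg/mL digitonin, whereas inhibition is complete at 25 μg/mL. The shortfall comes from incomplete modification in poorly permeabilized cells, so concluding that modified transporter still binds would be wrong.

Use 25 μg/mL digitonin in this kind of system. Although MTSEA is considered membrane permeant, bench experience is that it does not detectably modify this cysteine in intact cells within 15 minutes.

1. Measure binding, because this dose nearly abolishes uptake. Expect to keep more than half the signal from the fluorescent ligand ASP+.

2. Apply 1 μM to 5 mM MTSEA with digitonin for five minutes at 22 °C, then wash.

3. Add 10 μM ASP+ for five minutes, wash rapidly three times, and image membrane fluorescence. Exclude intracellular signal, subtract the background seen with 10 μM fluoxetine, and normalize to MTSEA-free cells given the same digitonin dose.

4. Run the parent construct lacking the cysteine alongside. Expect some inhibition there too, but at a rate a few hundred times slower.

5. Calculate the rate constant as k = ln(2)/(t × IC50), with t in seconds and IC50 in molar units. Compare rates at one digitonin dose, because the dose affects how well MTSEA reaches the cysteine.

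This holds for Cys277 of rat SERT (S277C/X5C) in HeLa cells. If you use another position, transporter or cell line, or inhibition remains partial, run MTSEA curves at your current digitonin dose and two higher ones, with the controls above. Take the lowest dose that gives maximal inhibition while preserving specific binding, and accept a true partial effect only if inhibition levels off with both detergent and reagent.

Do not substitute MTSET at this position, where it is the less effective reagent. Applied together with ASP+, it fails to inhibit even with 25 μg/mL digitonin. That is not a like-for-like comparison with adding MTSEA before ASP+, so protection by ASP+ is a possible contributor, as is MTSET's larger size. Exposed cysteines in the extracellular pathway react with MTSET without detergent, so intact cells remain right for them.

By default, start with MTSEA and 25 μg/mL digitonin, measure membrane binding against the parent construct, and treat partial inhibition first as an access problem.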